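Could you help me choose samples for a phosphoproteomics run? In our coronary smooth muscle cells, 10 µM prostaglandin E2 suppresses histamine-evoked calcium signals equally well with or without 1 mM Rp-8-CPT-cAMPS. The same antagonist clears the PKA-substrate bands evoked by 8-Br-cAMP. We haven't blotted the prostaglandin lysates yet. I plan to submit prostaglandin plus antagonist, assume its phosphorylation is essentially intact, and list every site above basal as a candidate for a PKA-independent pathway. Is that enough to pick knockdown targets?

Your only evidence that the receptor resists the antagonist is a calcium response at a saturating dose. That response may need just one small pool of PKA with signal to spare, whereas a lysate sums many pools and substrates. Expect prostaglandin-evoked phosphorylation to be partly reduced. Your list could therefore fill with ordinary PKA sites that were incompletely inhibited.

Do the following before submitting anything.

1. Collect matched prostaglandin curves for cAMP, phosphorylation and calcium suppression. Calcium suppression may saturate far earlier than cAMP, but only the blot's own curve shows its reserve.

2. Choose prostaglandin and analog doses giving similar phosphorylation, and blot each with and without antagonist. Calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without it). This step matters most, because partial inhibition means that survival cannot identify a site as PKA-independent.

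3. Repeat with H89, which competes with ATP and may inhibit the receptor more than the analog. It hits other kinases, so confirm with the inhibitor peptide PKI and an inactive control. Check delivery by blot, since permeant PKI can fail.

4. Fit full calcium curves with each inhibitor. Report the maximum and ΔpIC50, control minus inhibited. The fold shift is 10^ΔpIC50, and a shift of a few fold could be invisible at your present dose.

5. Inhibit adenylyl cyclase at submaximal prostaglandin doses. If cAMP is well mixed and proportional to dose, leaving a fraction f of synthesis shifts the curve by 1/f. No shift suggests local saturation, provided cAMP and phosphorylation fall. Also test whether a receptor making less cAMP is more vulnerable.

These expectations rest on limited work in one cell type, so let your pilot blot guide you. Then submit basal and stimulated samples, each with and without antagonist, and pursue only sites that also withstand verified PKI inhibition.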